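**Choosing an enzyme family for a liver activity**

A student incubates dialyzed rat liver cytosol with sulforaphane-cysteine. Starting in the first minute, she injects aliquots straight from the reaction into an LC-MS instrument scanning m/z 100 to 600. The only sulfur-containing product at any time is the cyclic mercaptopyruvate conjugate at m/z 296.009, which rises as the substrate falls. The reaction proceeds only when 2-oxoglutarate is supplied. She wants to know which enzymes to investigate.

She should investigate aminotransferases. This product can mislead when it has been obtained by solid-phase extraction or preparative HPLC, because a 4-amino analogue can convert to it during those steps. Her samples went directly into the instrument, and the scans would have included that analogue at m/z 295.025. It was absent even at the earliest times. Together with the requirement for a keto acid, this supports the ordinary reading of transamination.

The work can follow the usual course. She should confirm that glutamate accumulates along with the product, using boiled cytosol and mixtures without substrate as blanks. She can then test aminooxyacetate, which inhibits enzymes that depend on pyridoxal phosphate, and compare several keto acids to find the best acceptor.

To identify the protein, she should fractionate the cytosol and assay each fraction with pyridoxal phosphate and the acceptor present, keeping within the linear part of the time course. Aminotransferases found in the active fractions can then be expressed individually and tested against sulforaphane-cysteine.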